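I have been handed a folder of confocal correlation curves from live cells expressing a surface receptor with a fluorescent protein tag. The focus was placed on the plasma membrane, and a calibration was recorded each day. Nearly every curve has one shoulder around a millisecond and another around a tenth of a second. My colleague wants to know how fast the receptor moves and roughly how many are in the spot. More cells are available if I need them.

My instinct says the first shoulder is blinking, since receptors cannot cross the spot that quickly within the plasma membrane. But the focus reaches well into the cytoplasm, where intact receptor travels on internal membranes. If that causes the shoulder, a blinking fit will overstate both the dark fraction and the surface population. A blot showing no free tag would not rule this out.

So I need microscope time before batch fitting. I will record a few cells, double the pinhole diameter, and record again. Crossing a bigger volume takes longer, whereas blinking should keep its timing.

If the shoulder shifts, I will fit

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞.

The first bracket handles photophysics, with τT started at 5–10 µs and kept far below τfast. The second combines surface 2D and internal 3D diffusion. Calibration gives me the focal aspect ratio s and radius w₀. Surface mobility is then w₀²/(4τslow), and the apparent surface count is (1 − f)·N, assuming equal brightness.

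I will compare weighted residuals against the blinking fit, because adjusted R² can favor the wrong model. My label will be "fast intracellular diffusion," since vesicles are only an inferred carrier.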